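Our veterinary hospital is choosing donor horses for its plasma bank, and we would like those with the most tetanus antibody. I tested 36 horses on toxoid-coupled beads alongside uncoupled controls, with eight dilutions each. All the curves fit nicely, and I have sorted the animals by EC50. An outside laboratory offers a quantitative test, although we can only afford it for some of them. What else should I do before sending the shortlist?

Check how high each curve goes before trusting that order. One horse may level off a hundred times lower than another and still have the better EC50, because each midpoint is defined against that animal's own maximum. You could end up banking the weaker plasma.

Graph all 36 together without rescaling. If they rise to a common level, your sorting is reasonable. If their heights are far apart, subtract the uncoupled-bead values and sort by area under the curve, keeping the log-dilution interval identical across horses. Make another ranking from log(toxoid signal / control signal) at about 1/100. Readings there remain useful near an individual horse's plateau, though animals bunched at one instrument or bead limit need a higher dilution.

Spend your outside testing budget on low, middle and high animals, since this advice rests on limited evidence and needs confirming in horses. Plot each score against those results, and favor one with high Spearman correlation that still separates the strongest donors. Treat the shortlist as a relative order, because these scores are not antitoxin concentrations.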